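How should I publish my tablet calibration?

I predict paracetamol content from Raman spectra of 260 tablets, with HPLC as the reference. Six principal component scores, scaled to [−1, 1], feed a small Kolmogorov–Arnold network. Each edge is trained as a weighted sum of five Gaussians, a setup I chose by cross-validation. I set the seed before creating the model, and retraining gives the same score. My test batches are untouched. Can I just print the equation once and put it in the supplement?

Yes, you can. The detail that settles it is that your edges are sums of Gaussians.

People run into trouble when they train B-spline edges and then ask pykan to replace each with a sine, exponential or similar function. That involves fresh selection and fitting, and it can deliver a good formula on one run and a worthless one on the next, even with the same seed and network score. They need to repeat the extraction within and across seeds and measure how closely each result follows its network.

Your model has no such stage. Each edge has a form like Σ wₖ exp(−((x − cₖ)/h)²), so printing it just writes down the function you trained. Repeating the export would teach you nothing. Go ahead in the ordinary way.

1. Freeze the model you selected and save its weights, seed and software versions.

2. Export every weight, centre and width, along with any biases or other terms your implementation includes. Check how your code defines the width, since conventions differ.

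3. Supply the spectral preprocessing, the training mean spectrum and the six loading vectors. Readers cannot calculate your inputs without them.

4. Give the training minimum and maximum of each score. Tell users to scale with those values, and to clip and flag anything outside them.

5. Evaluate the equation exactly as printed on your calibration tablets and compare it with the model's output. This is ordinary proofreading. A mismatch points to a dropped term or too few digits.

6. Predict the test batches once, and report R², root mean square error and bias against HPLC, together with the content range covered.

Another seed may train to different weights, as with any neural network, so present this as one fitted calibration. The expression may also be long, and readers will appreciate a machine-readable coefficient file beside it.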